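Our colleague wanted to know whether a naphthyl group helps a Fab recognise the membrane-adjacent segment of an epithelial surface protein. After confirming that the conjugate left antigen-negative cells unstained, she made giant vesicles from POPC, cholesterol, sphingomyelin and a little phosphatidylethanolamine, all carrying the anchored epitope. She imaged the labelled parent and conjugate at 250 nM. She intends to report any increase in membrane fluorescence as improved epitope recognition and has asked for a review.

These images cannot separate recognition from direct attachment to lipid. Both cholesterol and phosphatidylethanolamine promote nonspecific binding of aromatic conjugates, probably by exposing hydrophobic patches around their small headgroups. Her cell control does not transfer to vesicles, which lack the carbohydrate layer thought to protect cells.

She should repeat the experiment with DSPE-PEG2000 standing in for that layer. First, she should leave out the peptide and vary the PEG-lipid from 0 to 5 mol%, reducing the other lipids proportionally. At 250 nM Fab, she should measure the equatorial membrane-to-background ratio on 20 or more vesicles per condition and adopt the smallest amount that lowers the conjugate to the parent's baseline. About 3 mol% is a reasonable expectation, but support is limited to one Fab, and her mixture needs its own titration.

She can then compare both proteins on coated vesicles with intact epitope, an alanine-substituted epitope or no peptide. Only the first should light up. Epitope-bearing PEGylated POPC vesicles, titrated separately, provide a positive control, because a functional parent Fab may fail to reach its epitope in cholesterol-rich membranes.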